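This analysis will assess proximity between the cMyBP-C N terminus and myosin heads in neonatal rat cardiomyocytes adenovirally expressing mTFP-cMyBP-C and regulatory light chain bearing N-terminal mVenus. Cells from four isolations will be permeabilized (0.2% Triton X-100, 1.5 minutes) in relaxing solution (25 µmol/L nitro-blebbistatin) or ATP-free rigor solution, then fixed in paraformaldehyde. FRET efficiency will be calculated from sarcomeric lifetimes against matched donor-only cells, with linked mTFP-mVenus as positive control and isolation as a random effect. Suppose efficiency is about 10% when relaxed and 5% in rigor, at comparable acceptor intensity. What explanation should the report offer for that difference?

Only the relaxed cells receive a myosin inhibitor, and ordinary blebbistatin fluoresces under the blue light used for mTFP, which could distort lifetimes and mimic FRET. The nitro derivative, however, is essentially nonfluorescent, and any residual effect on the donor is shared by the matched donor-only cells. It is therefore not a credible source of a twofold difference. Fixation is common to both conditions, and comparable acceptor intensity argues against unequal expression.

The report should attribute the difference to a change in myosin head arrangement relative to cMyBP-C. In relaxation, reinforced by nitro-blebbistatin, heads lie back along the thick filament, where their regulatory light chains are on average closer to the cMyBP-C N terminus. In rigor, heads swing out and bind actin, reducing that proximity, and the N terminus may also shift. Because efficiency averages over many molecules, the fall from 10% to 5% may reflect fewer close pairs, greater separation or both. It will be reported as greater proximity in the relaxed state, without assigning a distance.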